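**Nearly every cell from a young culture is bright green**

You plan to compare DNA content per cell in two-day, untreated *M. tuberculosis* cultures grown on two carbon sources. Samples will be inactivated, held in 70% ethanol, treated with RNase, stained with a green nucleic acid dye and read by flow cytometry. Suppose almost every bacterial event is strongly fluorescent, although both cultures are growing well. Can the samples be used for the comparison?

**Assessment.** Yes. Staining of nearly every cell is the intended result of this preparation.

Widespread green staining is a fault in a different assay, where living tuberculosis cells receive calcein violet-AM and Sytox green before they are fixed. There, Sytox enters only through compromised membranes, and a young untreated culture reads about 90–95% calcein-only. A much lower live fraction in that assay needs troubleshooting.

Your cells pass through ethanol before they meet the dye. Their membranes are permeabilised on purpose so that the dye reaches the DNA in every cell. The signal reports DNA content, and no live fraction is being estimated.

**Procedure.** Continue with the ordinary DNA-content workflow.

1. Harvest both cultures at the planned time, and inactivate them by the locally validated procedure before they leave containment.
2. Complete the ethanol step, pellet the cells and wash them into staining buffer.
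3. Digest with RNase as your protocol specifies, so that RNA does not contribute to the signal.
4. Bring the samples to similar cell densities, add the same concentration of dye to each, and incubate them in the dark for the same time.
5. Acquire both sets with identical settings. For Sytox green, use 488 nm excitation and a filter such as 530/40.
6. Apply your usual scatter and single-cell gates, and plot green fluorescence as a histogram for each sample.
7. Summarise the position and shape of each distribution across the replicate cultures. The informative quantity is the intensity per cell, since the percentage of positive cells should be close to the maximum in both groups.

**Action.** Accept the brightly stained samples and compare the DNA-content histograms for the two carbon sources as planned.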